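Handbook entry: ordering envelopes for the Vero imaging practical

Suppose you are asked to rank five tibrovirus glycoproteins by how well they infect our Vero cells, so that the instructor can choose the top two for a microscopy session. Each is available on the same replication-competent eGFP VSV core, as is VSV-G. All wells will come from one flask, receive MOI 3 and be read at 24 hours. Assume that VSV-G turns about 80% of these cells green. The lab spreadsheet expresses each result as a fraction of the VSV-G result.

Use the spreadsheet as it stands. Dividing by VSV-G causes trouble in comparisons across cell lines, because some lines, including SNB-75 and RXF-393, resist VSV-G while certain tibrovirus glycoproteins on the same core infect them efficiently. A tiny denominator then inflates their scores. This job involves a single line with a strong VSV-G signal, so every envelope gets the same large, positive denominator, and the order cannot change.

1. Seed triplicate wells for each of the five envelopes, for VSV-G and for uninfected cells. Seeding them together keeps differences in cell condition from being mistaken for differences between envelopes.

2. Add each virus at MOI 3 under the lab's approved containment procedure, and read all wells at 24 hours. The ranking applies to a particular dose and time, so these must match.

3. Set the eGFP threshold using the uninfected wells, and apply it to the whole plate. This stops autofluorescence from being counted as infection.

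4. Calculate 100 × positive cells ÷ total cells for each well, then average the triplicates. Retain the individual values so that you can see whether two envelopes are too close to separate.

5. Divide each envelope's mean by the VSV-G mean. If VSV-G gave 80%, envelopes giving 60%, 40% and 20% would score 0.75, 0.50 and 0.25, which is the same order as before. A score above 1 is acceptable, because VSV-G does not set the core's maximum signal.

6. Sort the scores from highest to lowest, and head the table with the cell line, dose and reading time. The heading tells later users that this order describes Vero cells under these conditions.

7. Give the instructor the two envelopes with the highest scores.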